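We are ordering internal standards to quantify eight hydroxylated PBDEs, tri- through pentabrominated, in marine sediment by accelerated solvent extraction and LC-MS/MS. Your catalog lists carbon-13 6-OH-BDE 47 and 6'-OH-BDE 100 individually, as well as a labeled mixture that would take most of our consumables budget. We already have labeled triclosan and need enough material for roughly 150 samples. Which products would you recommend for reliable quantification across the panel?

I would buy the two individual standards and skip the mixture. Carbon-13 6-OH-BDE 47 and 6'-OH-BDE 100 should cover this panel, provided you validate the congeners without their own label.

- Use labeled 6-OH-BDE 47 for the tri- and tetrabrominated compounds.
- Use labeled 6'-OH-BDE 100 for its native form. Both can convert to a slightly earlier-eluting product, especially during accelerated solvent extraction, so locate it in an extracted spike and sum parent and product areas in each channel. Other pentabrominated compounds may not share this behavior, so test both labels for them.
- Add your labeled triclosan just before injection to monitor recovery of the other two. If it tracks the tribrominated compounds better, use it as their surrogate instead.

Spike the surrogates before extraction. At 2 to 5 ng per sample, 150 samples plus calibration, QC and repeats will use roughly 0.5 to 1.5 µg of each, so one ampoule each should be ample, but check the listed amount. You also need native standards for all eight, because response differs considerably between isomers.

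Before starting, spike two or three contrasting sediments in triplicate at low and high levels. Aim for corrected recoveries of 70 to 120% with RSDs below 20%. If a congener fails, try another surrogate, more cleanup or matrix-matched calibration, since ion suppression varies with retention time.

The mixture is worth its price only if those fixes fail and it contains the troublesome congeners, or if your required method specifies matched labels.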